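Survival curves of worms on different bacterial diets at 25°C part in early adulthood, then converge or cross. I read that the logrank test can miss this, since late deaths wash out the early difference. Apparently any summary can bury an effect belonging to only some of its ingredients.

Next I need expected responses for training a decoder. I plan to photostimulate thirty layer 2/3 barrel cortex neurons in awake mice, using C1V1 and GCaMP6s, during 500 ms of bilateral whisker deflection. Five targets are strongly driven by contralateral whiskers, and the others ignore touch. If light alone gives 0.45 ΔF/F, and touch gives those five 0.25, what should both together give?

I could take the average loss to inhibition off every cell. But that average blends two kinds of neuron, as the worm test blends two ages, and a loss confined to one would look smaller and universal. I would underpredict whichever cells escape.

Worms can't tell me which those are. The limited cortical evidence says that well-driven, contralateral-preferring cells reach about their linear sum, while untuned and ipsilateral-preferring cells fall roughly 0.1 short, for unknown reasons. So I expect 0.70 for my five, undiscounted, and 0.35 for the rest. Before training, I'll interleave light, touch, combined and blank trials, and measure each class's shortfall separately.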